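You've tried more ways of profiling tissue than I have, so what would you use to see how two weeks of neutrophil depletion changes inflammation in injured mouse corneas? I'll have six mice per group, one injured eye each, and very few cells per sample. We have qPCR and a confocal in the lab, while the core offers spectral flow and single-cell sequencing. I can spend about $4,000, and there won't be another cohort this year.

I'd use spectral flow on individual corneas, which preserves six replicates per group. Single-cell sequencing would probably force pooling and consume your budget.

- Photograph and score each eye, then digest the cornea in Liberase and DNase for about 45 minutes at 37°C, minimizing washes.

- Stain for viability, CD45, CD11b, Ly6C, CD64, CCR2, MHCII, CD11c, Siglec-F and CD3. Add intracellular Ly6G, since depleting antibody masks surface staining.

- Acquire the whole sample with counting beads and report cells per cornea, because losing neutrophils inflates every other percentage.

- Compare corneal and blood monocyte counts (add CD115) with injured isotype controls. Anti-Ly6G, particularly murinized 1A8, can raise monocytes, so if they rise, report that they could be driving or masking inflammatory changes.

Allow roughly $3,000, and rehearse on spare injured corneas. If that yields only a few hundred leukocytes each, switch to confocal whole mounts on half of each cornea and cytokine qPCR on the other half.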